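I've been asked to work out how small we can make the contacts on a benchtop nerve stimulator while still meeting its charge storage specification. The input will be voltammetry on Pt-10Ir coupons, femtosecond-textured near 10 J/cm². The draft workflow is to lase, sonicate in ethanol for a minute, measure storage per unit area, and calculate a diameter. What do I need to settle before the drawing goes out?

First I must change the cleaning to CO₂ snow, for both coupons and finished contacts. I'll lase in segments and spray each completed one, with the nozzle inclined about 30° to the stage.

The diameter depends on this. A minute of ultrasound in ethanol knocks pieces up to about 10 µm long out of this texture. It also leaves less capacitance, and generally less charge storage, than snow does. The coupons would still look nicely structured, so I could easily take their storage as the laser's limit and draw needlessly large contacts.

I shouldn't size from uncleaned coupons either. They carry loose nanoparticles and generally store more than snow-cleaned ones, so the contacts could come out too small. Snow itself removes bits up to about 4 µm, while giving roughly the same short-term shape stability as the bath.

An implanted version would need shedding and long-term tests. For this bench device, I'll divide the required charge storage by the storage per unit area of snow-cleaned coupons, add our design margin, and convert that area to a diameter.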